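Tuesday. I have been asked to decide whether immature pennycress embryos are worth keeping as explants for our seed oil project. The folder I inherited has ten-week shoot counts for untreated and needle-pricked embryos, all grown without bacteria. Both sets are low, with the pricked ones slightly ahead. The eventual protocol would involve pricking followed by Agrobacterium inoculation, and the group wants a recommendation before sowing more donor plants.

My first impulse is to subtract something for infection damage and say no. But that assumes these counts are the best the tissue can do. In immature camelina embryos, inoculation after pricking can more than double the shoots obtained by pricking, while doing nothing on its own. The treatment I most need is missing from this folder.

I cannot borrow that multiplier. It is tentative even for camelina, and pennycress may well lose shoots after inoculation. I have to measure it.

I will run untreated, inoculated-only, pricked-only, and pricked-plus-inoculated groups, each with three dishes of 20 embryos. If embryos run short, the combination comes first. A pricked group taken through the inoculation without bacteria will tell me what the liquids and handling contribute. Everything gets the same Timentin and no selection, which would mask regeneration capacity.

Using dishes as replicates, I will compare shoots per starting embryo and ask whether inoculation adds more with pricking than without. I will recommend dropping the explant only if the combined treatment is also too poor to use.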